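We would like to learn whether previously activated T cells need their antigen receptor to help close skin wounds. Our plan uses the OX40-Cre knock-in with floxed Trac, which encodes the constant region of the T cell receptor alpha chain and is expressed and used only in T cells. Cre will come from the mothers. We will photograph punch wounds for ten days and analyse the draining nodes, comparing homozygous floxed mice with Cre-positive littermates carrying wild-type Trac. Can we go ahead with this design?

Yes, you can. The usual concern with OX40-Cre in a skin experiment is that it recombines a Rosa26 reporter in healthy epidermis and hair follicles. When the floxed gene has a job in keratinocytes, deletion there may alter the skin and its draining nodes, and T cells can wrongly get the credit.

Your target has no such job. Keratinocytes neither express nor use the receptor alpha chain, so cutting Trac in them removes nothing they need. Your controls also carry the knock-in, which matches the groups for Cre itself and for the altered OX40 locus. Marrow chimeras would add irradiation and months of work without resolving any ambiguity about the epidermis.

Keep the maternal transmission, and confirm by flow cytometry that the intended T cells lose surface receptor. Do not reject a Cre-positive pup solely for a deleted band in its ear sample, which may come from epidermis. Match the groups for age and sex and score the photographs blind. Run the experiment in intact mice, and read a difference in healing as a consequence of receptor loss in T cells.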